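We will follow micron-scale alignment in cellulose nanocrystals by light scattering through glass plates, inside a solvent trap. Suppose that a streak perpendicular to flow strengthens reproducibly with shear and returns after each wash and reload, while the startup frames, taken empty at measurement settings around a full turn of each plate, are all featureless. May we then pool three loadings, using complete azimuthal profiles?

Drying would be the usual objection to pooling, but the solvent trap addresses that.

I also considered that the signal arrives through moving windows, whose own scattering can be mistaken for the specimen's. A glass fixture can produce just this streak at certain plate angles, exaggerating alignment while escaping a lone blank. That explanation, however, requires hardware that streaks without a sample at some position. Your startup frames cover both plates all the way round at the same settings, and under your supposition none shows it. The streak also survives cleaning and reloading, and follows the deformation.

Those are the conditions in which a structural reading is reasonable, and masking would discard real signal. Go ahead with complete profiles, calculated over one fixed q band clear of the beam stop, and report the mean and spread of the three loadings.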